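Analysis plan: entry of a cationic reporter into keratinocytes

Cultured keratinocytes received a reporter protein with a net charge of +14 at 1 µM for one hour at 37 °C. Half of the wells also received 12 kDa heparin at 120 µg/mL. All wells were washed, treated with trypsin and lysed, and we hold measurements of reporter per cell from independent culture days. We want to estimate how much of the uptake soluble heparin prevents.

We will analyse the heparin wells as an ordinary competition control.

That choice depends on the dose. When a cationic protein outnumbers the binding sites on long heparin chains, the two can form large complexes that warm cells appear to endocytose readily. Uptake may then rise, and a single dose becomes hard to interpret.

Our chain concentration is 120 divided by 12, or 10 µM, which gives 0.1 protein per chain. Each chain carries about 55 negative charges and can hold roughly 55/14, or four, reporters. A competition control should load chains to no more than a third of capacity. Ours supplies about forty sites for every protein, so the protein excess that drives enhancement is absent.

For each culture day, we will subtract the blank and divide uptake with heparin by uptake without it. We will average the log ratios, calculate a 95% confidence interval with days as replicates, and convert to percent inhibition. A reduction will be reported as competition, consistent with entry through surface heparan sulfate.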